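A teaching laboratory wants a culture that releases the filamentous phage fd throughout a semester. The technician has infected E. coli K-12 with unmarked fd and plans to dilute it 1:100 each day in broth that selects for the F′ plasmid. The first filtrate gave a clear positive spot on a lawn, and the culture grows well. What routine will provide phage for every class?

If a fraction q of daughters misses the phage, infection declines as (1 − q)^g over g generations, ignoring reinfection and growth differences. Established infections carry fewer genomes and release fewer virions, probably explaining why most cultures can lose phage despite receptor selection and a growth benefit. New infections should offset this, so add A uninfected ancestral cells to the E cells at every transfer, making A/(A + E) about 0.01. That figure comes from M13, so pilot several fractions, including zero. Spot filtrates on susceptible lawns regularly, because fast growth can outlast infection.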